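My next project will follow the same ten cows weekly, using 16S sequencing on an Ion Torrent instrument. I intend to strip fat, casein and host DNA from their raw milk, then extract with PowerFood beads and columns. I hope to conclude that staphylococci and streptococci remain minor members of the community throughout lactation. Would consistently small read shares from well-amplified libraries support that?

They wouldn't suffice. Beating alone gives smaller shares of both genera, and lower diversity, than enzymes, heat and shorter beating together, while amplifying similarly. Weekly sampling just repeats that extraction effect.

I'll start with lysozyme plus mutanolysin, then proteinase K, for 30 minutes each, followed by heat, beads and column. Because labs get differing results, I'll check my milk with and without enzymes. I'll also compare gentle and hard beating on a whole-cell mock including both genera, Gram-negatives and Corynebacterium, and follow the cows using whichever procedure best reproduces its known proportions.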